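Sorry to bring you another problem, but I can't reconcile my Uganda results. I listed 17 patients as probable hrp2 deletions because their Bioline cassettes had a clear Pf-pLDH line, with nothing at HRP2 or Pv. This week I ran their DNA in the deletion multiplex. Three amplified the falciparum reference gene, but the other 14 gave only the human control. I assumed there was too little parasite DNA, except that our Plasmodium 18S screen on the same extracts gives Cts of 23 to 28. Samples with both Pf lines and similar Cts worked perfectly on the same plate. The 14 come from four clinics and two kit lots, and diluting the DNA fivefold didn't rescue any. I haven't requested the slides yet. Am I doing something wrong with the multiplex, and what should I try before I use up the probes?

Your multiplex is probably fine. Those 14 are most likely P. ovale or P. malariae infections cross-reacting on the Bioline's Pf-pLDH line, probably because their pLDH resembles falciparum's. That would explain the absent HRP2 and Pv lines, strong Plasmodium 18S signal and missing falciparum reference gene. Your matched samples and dilutions argue against low template or inhibition, and four clinics and two lots make a local kit fault unlikely.

This cross-reaction may not occur everywhere, so check it in your samples. Save the probes and run species PCR on the existing extracts, covering falciparum, malariae, vivax and both ovale species. Conventional nested 18S PCR with a gel will do. Request the slides now too, and have them read blind for species.

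If a sample does contain falciparum, it may be a minor component of a mixed infection, below the multiplex's limit. Check with varATS, and re-extract only those before repeating. If species PCR is negative, or shows abundant falciparum alone, sequence an 18S amplicon and try a second single-copy falciparum gene.

For now, record the 14 as "malaria positive, species unresolved", and do the same for any new lone Pf-pLDH line, however strong. Any without falciparum come out of both the numerator and denominator of your deletion estimate. Include the other three in the species PCR, and call deletions only where the reference amplifies comfortably within your cutoff and hrp2 is absent in replicate.

Recall anyone with confirmed ovale for G6PD testing and assessment for primaquine, since an ACT won't prevent relapse. Keep the lot numbers and any cassette photographs, since confirmed cross-reactivity is worth reporting to Abbott and the national programme.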